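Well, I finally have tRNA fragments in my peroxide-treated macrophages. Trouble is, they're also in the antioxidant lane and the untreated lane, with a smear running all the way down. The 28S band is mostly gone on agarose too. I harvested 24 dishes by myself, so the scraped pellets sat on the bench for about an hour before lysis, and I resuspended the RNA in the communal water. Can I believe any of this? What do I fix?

Unfortunately, you can't interpret this batch. Loss of 28S and smearing even in untreated cells mean general degradation, which produces tRNA fragments too. It says nothing either way about your peroxide or antioxidant.

- The hour on the bench is the likeliest cause, because macrophages are rich in RNases and scraping releases them. Aspirate the medium and add TRIzol directly to the dish, using at least 1 mL per 10 square centimetres. Lysates keep at −80°C. Stagger treatments in groups of four to six dishes, with every condition in each group.
- The communal water comes next. Use a fresh bottle of nuclease-free water, keep your own aliquots, and replace anything made with the old supply.
- Contaminated gel buffer or loading dye is less likely, but running known intact RNA alongside your samples will reveal it.

To tell these apart, incubate intact RNA in communal water and in fresh water for an hour at 37°C, then run both beside an unincubated aliquot. Damage only in communal water implicates the water, while three intact lanes point to your harvest. If all three smear, clean the tank and replace the buffer and dye. Change the harvest whatever you find.

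Then repeat on a small scale, with untreated, peroxide, antioxidant alone and the combination in duplicate. Six-well plates will save TRIzol. Before blotting, look for sharp rRNA bands with 28S about twice as bright as 18S. If untreated RNA still smears, check cell viability and use more TRIzol. If only treated RNA smears, reduce the peroxide dose or time.

A believable result is a discrete band at roughly 30 to 35 nucleotides that rises with peroxide while full-length tRNA barely changes. A faint band in untreated cells is normal.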